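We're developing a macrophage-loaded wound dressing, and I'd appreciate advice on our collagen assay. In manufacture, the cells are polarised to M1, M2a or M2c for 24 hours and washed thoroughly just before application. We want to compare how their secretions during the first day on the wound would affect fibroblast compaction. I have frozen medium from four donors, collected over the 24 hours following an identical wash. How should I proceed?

Use the medium you have. Collecting after a wash misleads when the question includes cytokines released during polarisation, because the early M1 burst gets discarded. Your manufacturing process discards that burst too, so the wound would never receive it. Your samples cover the interval you care about.

Apply each subset's medium to fibroblast gels alongside an unconditioned control, all at the same low serum concentration. Calculate 100 × (1 − area/initial area) on days one, two and three, and compare the subsets within each donor.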